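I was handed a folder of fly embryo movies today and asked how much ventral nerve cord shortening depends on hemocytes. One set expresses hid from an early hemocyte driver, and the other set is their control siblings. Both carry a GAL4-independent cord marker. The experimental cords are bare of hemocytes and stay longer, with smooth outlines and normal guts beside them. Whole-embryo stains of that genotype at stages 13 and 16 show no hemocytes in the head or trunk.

A bare cord would worry me if the cells had merely been stopped from migrating, as with dominant-negative Rac. They would then keep depositing collagen IV in the head, and the added damage would exaggerate the requirement for them. Here, though, the head is empty too, starting before condensation, so no stranded cells are secreting there. The ordinary comparison is right. I will calculate S = (initial length − final length)/initial length at matched ages and report 1 − S(hid)/S(control) as the proportion of shortening lost without hemocytes.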